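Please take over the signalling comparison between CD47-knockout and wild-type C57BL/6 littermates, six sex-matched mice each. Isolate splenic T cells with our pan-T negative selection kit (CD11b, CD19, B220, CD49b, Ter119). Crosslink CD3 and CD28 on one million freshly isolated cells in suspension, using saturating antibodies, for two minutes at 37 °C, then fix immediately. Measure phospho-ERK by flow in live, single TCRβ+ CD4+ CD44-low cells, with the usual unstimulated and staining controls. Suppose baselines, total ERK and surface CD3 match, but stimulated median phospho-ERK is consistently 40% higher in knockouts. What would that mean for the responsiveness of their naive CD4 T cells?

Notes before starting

My first question is whether I'd be comparing equivalent cells. Losing CD47 can change the makeup of the spleen, and a different share of memory cells would distort a bulk measurement. Here, though, I'm reading single TCRβ+ CD4+ CD44-low cells, which largely removes that explanation. The depletion cocktail targets neither CD47 nor the receptors I'll crosslink, so both genotypes should reach the tube equally untouched.

Then there's CD47's role as the ligand for SIRPα. Knockout cells transferred into a normal host get cleared, and in coculture their myeloid partners could behave differently. Neither has much opportunity to matter when purified T cells spend two minutes in suspension with antibodies supplying the stimulus. The knockout's altered dendritic cell compartment might have tuned these cells while they were in the mouse, but that would be a cause of altered responsiveness, and the difference would still be real.

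Could the fluorescence be higher without more signalling? Matched baselines argue against a raised starting point or extra background, matched total ERK excludes simply having more substrate, and matched CD3 with saturating antibody makes unequal TCR engagement unlikely. Seconds count in so short a stimulation, but with immediate fixation, ordinary handling scatter shouldn't consistently favour one genotype across six littermates per group.

Finally, ERK activation in T cells tends to be switch-like, so a higher median could reflect more cells having fired by two minutes or more signal in each. The histograms I'm already collecting will show which. Either counts as a stronger early response, as would a faster rise, so I don't need a time course to answer this question.

I'd take the result at face value, with good confidence: naive CD4 T cells from CD47-knockout mice are more responsive to CD3/CD28 crosslinking, as measured by early ERK phosphorylation. That fits CD47 normally restraining this response, whether directly or through the environment in which the cells mature. I'll run the comparison as written.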